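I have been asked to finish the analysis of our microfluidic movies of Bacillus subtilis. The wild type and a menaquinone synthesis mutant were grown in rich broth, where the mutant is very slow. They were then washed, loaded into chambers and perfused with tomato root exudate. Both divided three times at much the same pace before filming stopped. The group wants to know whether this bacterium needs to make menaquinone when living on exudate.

Three divisions could run on what the cells brought along. Washing leaves membrane quinone in place, and each molecule is reused. A starting content Q lasts about log2(Q/Qmin) doublings, where Qmin is the minimum needed in exudate, so an eightfold excess would cover the whole movie. Slow growth in broth doesn't exclude this, because demand may be higher there.

The main thing to change is the preculture. I'll check that the mutant needs menaquinone in defined medium, then find a dose that limits yield but preserves viability. I'll grow both strains at that dose and at an ample one, and perfuse each with and without a separately titrated menaquinone supplement. I'll film for longer, counting from the cells actually trapped and watching for lineages that stall.

If only the depleted mutant stalls and the supplement rescues it, carryover probably hid the requirement. If it keeps pace for many generations, the step is dispensable here. This masking has been inferred from growth in just one species, so it is only a possibility until I run the chambers.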